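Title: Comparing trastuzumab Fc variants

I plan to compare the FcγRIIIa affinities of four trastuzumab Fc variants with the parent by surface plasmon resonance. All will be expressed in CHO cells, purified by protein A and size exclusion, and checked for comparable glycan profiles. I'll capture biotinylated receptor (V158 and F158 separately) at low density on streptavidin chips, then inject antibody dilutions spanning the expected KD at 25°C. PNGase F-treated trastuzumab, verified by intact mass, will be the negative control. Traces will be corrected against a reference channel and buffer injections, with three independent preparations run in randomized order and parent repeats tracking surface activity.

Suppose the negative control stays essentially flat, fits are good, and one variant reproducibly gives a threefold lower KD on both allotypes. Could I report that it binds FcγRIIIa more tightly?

What matters for a threefold shift is whether the material reaching the chip differs in some way besides its Fc sequence. The strongest candidate arises in the CHO cells, because afucosylated antibody binds FcγRIIIa much more tightly, and a modest excess could mimic an improved variant. You are checking that glycan profiles are comparable, however, and fucosylation is a central part of that comparison. Agreement across three independent preparations also makes a chance batch difference unlikely.

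During purification, acid elution from protein A can create aggregates that bind with high avidity. Size exclusion removes these, low receptor density limits bridging by any that form afterward, and a substantial residue would tend to produce slow dissociation tails and poor fits. Antibody lost to tube walls or inactivated would raise the apparent KD. To explain your result that way, roughly two thirds of the parent would have to be missing or inactive in every preparation while the variant was spared, which is implausible for purified monomeric trastuzumab.

Once injected, antibody could bind streptavidin or the chip matrix instead of the receptor. Reference subtraction and the flat deglycosylated control argue against this, and the reference channel also accounts for stickiness peculiar to the variant. PNGase F converts Asn297 to aspartate as it removes the glycan, but that does not compromise a control whose purpose is to lack binding. Transport limitation and rebinding can distort rate constants, although low density reduces both and neither shifts the equilibrium itself. Receptor decay or carryover would show in the parent repeats, and randomized order keeps either from consistently favoring one antibody. Each Fc engages one receptor, so a simple binding model suits this arrangement.

I would go ahead as planned. The risk that an artifact explains the difference is low, and I am confident you could report that the variant binds both FcγRIIIa allotypes about threefold more tightly than the parent, as measured by surface plasmon resonance at 25°C.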